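In oilseed microsomes given no acyl-CoA, labelled lysophosphatidylcholine (LPC) can yield mainly phosphatidylcholine (PC) when added near the endogenous level, but mainly free fatty acid when added in large excess. A generous dose therefore risks masking transacylation. The high-dose effect rests on thin evidence, and its threshold and cause are unknown. It could reflect enzyme saturation or detergent action, so an exact match to the pool may not matter.

Measure the endogenous LPC and add a similar amount. For developing safflower seed microsomes, use 4 nmol of sn-1-[14C]oleoyl-LPC per 360 µg of protein in 0.1 M phosphate, pH 7.2, at 30 °C for up to 16 minutes. This makes PC the main product, although some hydrolysis continues and endogenous LPC dilutes the label about twofold. Amounts corrected for that dilution are estimates, because they assume that added and endogenous LPC mix fully and react alike, and LPC species differ in reactivity.

Resolve diacylglycerol (DAG) too, since it can hold about a quarter of the product label, though much less with saturated LPC. One workable method is to develop the TLC plate halfway in chloroform/methanol/acetic acid/water (90:15:10:3), dry it, then develop it fully in heptane/diethyl ether/acetic acid (70:30:1). The DAG probably comes from new PC by headgroup exchange, or possibly through phospholipase D and a phosphatase. Either route justifies counting it with PC, but its origin is inferred, so report totals with and without it. Before crediting PC to transacylation, confirm substantial sn-2 labelling with phospholipase A2, since acylation by residual acyl-CoA leaves the label mostly at sn-1.

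In any system, competing reactions can divide a substrate differently at different concentrations, and ignoring downstream products undercounts a pathway. The particular shift towards free fatty acid applies to oleoyl-LPC in this one oilseed and shouldn't be assumed for other membranes or LPC species. With similar material, start near the measured pool and resolve DAG by default.

If your conclusion depends on the product split, compare your usual dose with 1 and 10 times the pool at fixed protein, including a heated-membrane blank. If the pool is unknown, try 10 and 100 nmol/mg. Stop before the substrate runs out.

Excess LPC can work well for acylation driven by added acyl-CoA, and a purified enzyme with no endogenous pool calls for an ordinary titration. Counting only PC and free fatty acid is enough when other products carry negligible label. If the split is stable across doses, keep your usual dose. If it shifts, work near the endogenous pool and report the dose dependence.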